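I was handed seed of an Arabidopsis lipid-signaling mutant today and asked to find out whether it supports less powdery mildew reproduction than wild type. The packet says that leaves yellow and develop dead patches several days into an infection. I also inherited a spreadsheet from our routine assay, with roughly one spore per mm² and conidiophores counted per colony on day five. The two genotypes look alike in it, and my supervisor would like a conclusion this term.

Writing "no resistance" from that spreadsheet would treat an early count as the final outcome. This fungus needs living tissue, and those leaves were probably fixed before any died. The low dose matters too, since fewer spores can mean later, smaller lesions. I need many more spores, a later harvest and a count based on area.

First, I'll grow both genotypes for three weeks and inoculate them side by side at about 100 conidia/mm². Agar-coated coverslips between the pots will tell me what actually landed. I'll keep uninoculated plants to make sure they stay free of lesions.

Second, I'll plan on harvesting at day seven. That timing comes from just one mutant, so I'll run a pilot and shift it if necessary to about three days after lesions start.

Third, I'll take leaves from at least ten separate plants per genotype, photograph them to measure the green, yellow and brown fractions, and stain them with trypan blue.

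Fourth, I'll count mature conidiophores in five random fields per leaf, each about 0.16 mm². I mustn't skip dead or empty fields, since they may hold the very effect I'm after. With colonies merged, my measure is total count ÷ (5 × 0.16 mm²). Each plant is one replicate, and I'll repeat with a fresh inoculation.

Fifth, I'll run a parallel set at 1 conidium/mm², following hyphal length through day four and conidiophores per colony on day five, to catch any earlier resistance.

If early growth is normal but late sporulation drops, I'll report evidence of late-acting resistance, without claiming that necrosis causes it. If nothing differs, I'll believe it only if lesions appeared well before harvest. My two assays differ in dose, day and unit, so before crediting dose itself, I'd score 1, 20 and 100 conidia/mm² per area on both days five and seven, comparing genotypes within each condition.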